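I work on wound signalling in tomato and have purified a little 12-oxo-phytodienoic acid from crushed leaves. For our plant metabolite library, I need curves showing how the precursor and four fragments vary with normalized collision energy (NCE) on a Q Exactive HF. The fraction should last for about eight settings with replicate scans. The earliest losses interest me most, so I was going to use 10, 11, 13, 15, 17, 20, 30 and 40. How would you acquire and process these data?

Keep one point at NCE 10 and move your closely spaced settings to 18 and just above, after a quick check. On the HF, lipid mediators often give nearly identical spectra below about 18, even though the software accepts lower values. Your first five settings could therefore amount to one measurement, leaving the early changes almost unsampled. The cause is unknown, and the figure comes from one instrument and compound family, so test it on your plant compound.

1. Acquire replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, use no sample between them. If they disagree, lower settings are worth adding. If 20 looks the same too, step upward until the spectrum changes.

2. Assuming an edge near 18, finish with 22, 24, 27, 32 and 40. Shift these upward if the edge is higher.

3. Extract your five ions within 5 ppm and divide each by the summed intensity of its scan.

4. Set aside points below the edge and fit each ion to I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)). E is NCE, s sets the scale, δ the shift, μ the position and σ the width. You need more than four distinct energies, counting the entire flat region as one.

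5. Run bounded Levenberg-Marquardt least squares from a grid of initial values, with σ and E+δ positive. Keep the solution with the lowest Akaike information criterion.

6. Plot residuals against NCE and look for trends at either end. Dense Orbitrap data generally leave residuals under 0.1 in relative intensity, although small residuals prove less with a sparse series like yours.

7. Enter predictions in the library only above the edge. Where a fragment already outweighs the precursor in the flat region, list its crossover as unresolved. If you later need one setting for all four fragments, maximize the product of their curves within the trusted range.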